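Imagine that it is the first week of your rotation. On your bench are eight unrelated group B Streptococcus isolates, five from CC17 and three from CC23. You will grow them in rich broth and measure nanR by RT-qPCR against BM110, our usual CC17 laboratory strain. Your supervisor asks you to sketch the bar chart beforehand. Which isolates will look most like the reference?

Most of you picked its CC17 relatives. I would bet on the other three, provided they lack a restriction-modification system called SagCOH1II.

That system does two things. It chops up incoming DNA, and it methylates a spot upstream of nanR, turning transcription up. Around ninety percent of CC17 isolates have it. BM110 does not, so it transforms roughly a thousand times better and expresses nanR as though you had deleted the system. The very thing we like about it makes it the odd one out.

So multiply five by 0.9, and draw four or five tall CC17 bars. Draw every noncarrier low, whatever its lineage.

Then test your sketch. Screen all eight by PCR, and check that carrier DNA resists an enzyme blocked by the methylation. Run cDNA dilutions from a carrier and BM110 to learn how tall those bars really are. Keep both as controls, and group your isolates by carriage. If a noncarrier comes out high, look for another explanation. And keep this prediction to nanR, because most genes do not respond.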